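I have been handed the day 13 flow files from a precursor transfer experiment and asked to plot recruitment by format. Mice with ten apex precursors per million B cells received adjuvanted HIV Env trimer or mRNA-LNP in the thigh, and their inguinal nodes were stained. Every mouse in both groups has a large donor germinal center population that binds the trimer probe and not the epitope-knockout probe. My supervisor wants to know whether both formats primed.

Do I need anything beyond these files? I would worry about route if the protein arm were nearly empty, since soluble apex trimer in Sigma adjuvant can fail in muscle while working intraperitoneally. That would call for abdominal dosing and spleens. But these protein recipients already have plenty of epitope-specific donor cells in their germinal centers, so this formulation clearly works intramuscularly. There is no negative to explain. I will plot donor cells as a percentage of germinal center B cells for each mouse and report that both regimens primed.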